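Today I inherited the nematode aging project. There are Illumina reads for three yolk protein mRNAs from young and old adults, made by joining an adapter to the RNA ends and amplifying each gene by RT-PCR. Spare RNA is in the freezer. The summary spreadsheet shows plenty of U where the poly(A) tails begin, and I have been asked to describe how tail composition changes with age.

Every read in a library carries that library's biases, so depth alone cannot tell me whether this U is in the worms. This kind of amplicon can put U level with A at position one while other methods see very little.

I'll start with the RT primer, because a run of Ts at its end would undercount U-ended tails. Then I'll merge pairs, check the UTR boundaries against the genome, and divide U counts by the tails reaching each position.

That still leaves me with the same reads, so the frozen RNA matters most. I'll request ribodepleted RNA-seq for both ages and aim for a few dozen junction reads per gene at each, enough to expose a gross mismatch. Cloning our products would just carry the ligation and PCR biases along.

For each gene I'll compare presence, amount and placement of non-A bases, listing counts by method. I'll interpret what matches and flag the rest as potentially technical, with no mechanism attached. Any length trend gets its own gel.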